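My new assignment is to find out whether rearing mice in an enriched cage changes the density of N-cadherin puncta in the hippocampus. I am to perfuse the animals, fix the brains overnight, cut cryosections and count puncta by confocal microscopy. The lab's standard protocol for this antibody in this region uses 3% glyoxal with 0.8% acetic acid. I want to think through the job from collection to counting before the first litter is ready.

The combination of N-cadherin, acetic acid and a night in glyoxal makes me pause. In mouse heart, that amount of acid knocks signal-to-noise down severalfold with at least one N-cadherin antibody. If I were taking this recipe over to ventricles, I would drop the acid and start with 3% glyoxal in PBS alone.

But my tissue is brain. Acid is reported to help there, and our protocol is already established for this antibody in the hippocampus. The mistake in heart work is to carry a brain recipe into a different organ, and I am using it where it belongs. I have no reason to redevelop it, so my effort should go into making the counts comparable.

1. I will prepare the fixative as the lab protocol specifies, including the acid and any pH adjustment.
2. I will alternate enriched and standard-housed mice on each perfusion day, and give every brain the same fixation time.
3. I will cryoprotect in sucrose, freeze, and cut sections of equal thickness at matching levels of the hippocampus.
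4. I will stain both groups side by side with one antibody lot, adding our usual control without primary antibody.
5. I will have someone code the slides. Then I will image the same layer of CA1 at the same depth, with laser power and gain held constant.
6. I will set the size and intensity rules for a punctum before decoding, and divide each count by the volume sampled.
7. I will average the fields for each mouse and account for shared cages and litters when I compare the housing conditions.

I am keeping the lab's acid-containing recipe and booking the perfusions.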